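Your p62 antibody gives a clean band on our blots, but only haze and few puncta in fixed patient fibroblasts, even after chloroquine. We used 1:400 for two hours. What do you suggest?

I would try changing the fixation first, since a clean blot only shows that the antibody recognizes denatured p62. Compare 100% methanol at −20 °C for 10 minutes with 4% PFA for 15 minutes followed by 0.1% Triton X-100 for 10 minutes. Methanol often removes cytosolic haze and makes puncta easier to see.

Next, block in 3% BSA for an hour and test 1:100, 1:200 and 1:400 overnight at 4 °C, with three five-minute washes after each antibody. Include secondary-only and unstained coverslips. Haze on the first alone points to the secondary, while haze on both suggests autofluorescence, which is common in older fibroblasts and usually lower in far-red.

The chloroquine treatment may also have been too weak. Try 50 µM for 16 hours, or 100 nM bafilomycin A1 for 4 to 6 hours, and run healthy control fibroblasts alongside, because the patient cells may respond differently.

An LC3B co-stain is the quickest way to separate these possibilities. Plentiful LC3B puncta without p62 suggest a staining problem, whereas few of either suggest the treatment, which you can confirm by blotting for LC3-II. If p62 accumulates on the blot but neither fixation reveals puncta in control cells, switch to an antibody validated for immunofluorescence in knockout cells, and send us your images and lot number.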